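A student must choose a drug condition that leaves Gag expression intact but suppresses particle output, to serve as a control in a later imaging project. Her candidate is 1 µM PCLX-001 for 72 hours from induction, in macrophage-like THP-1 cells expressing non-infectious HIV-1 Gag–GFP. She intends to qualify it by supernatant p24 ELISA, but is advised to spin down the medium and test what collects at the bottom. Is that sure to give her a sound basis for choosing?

Yes, provided her recovery controls work. Pelleting followed by a Gag blot reveals the block in this very system. Without it she would reject a suitable condition, because the drug roughly triples supernatant p24 while particle release becomes undetectable and cellular Gag stays unchanged. An ELISA of whole medium cannot tell soluble antigen from antigen in particles.

The medium is first cleared for 10 minutes at 3,000 g. It is then centrifuged through 20% sucrose for 1 hour at 4°C, at 35,000 rpm in an SW 55 Ti rotor. Each pellet is taken up in 100 µl, of which 30 µl is blotted for Gag. Alongside the treated and vehicle samples, she should process a treated sample spiked with 4 ml of vehicle supernatant. A blank vehicle or spiked lane means that recovery or detection must be repaired and the run repeated.

An empty treated lane beside good controls means that release is below detection. If she sees that pattern, with Gag preserved in the cell lysate, she should adopt the condition for her imaging project.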